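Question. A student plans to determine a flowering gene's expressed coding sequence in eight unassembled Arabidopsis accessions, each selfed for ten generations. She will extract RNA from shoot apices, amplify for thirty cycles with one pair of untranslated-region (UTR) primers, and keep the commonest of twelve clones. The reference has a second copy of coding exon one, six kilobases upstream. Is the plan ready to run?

Model answer. Heterozygosity is the usual concern, but ten generations of selfing make it unlikely. The weakness is a vote taken after amplification. When some members of a mixture are consistently recovered badly, they lose that vote regardless of their starting numbers. Likewise, short-read-first assemblies of very GC-rich bacteria can omit real gene clusters, perhaps because those regions are poorly represented or their repeats collapse.

Here the candidates are transcripts from the two first exons, which may differ in her accessions. She could assign an accession a variant protein that comes from only a small fraction of its RNA.

The plan is not ready. Even in inbred lines, different 5′ UTRs on duplicated first exons can make the majority clone a product of primer choice. She should amplify all eight accessions with two non-overlapping forward primers, one beside the start codon and one farther upstream, even if the first gives a strong band. Each reaction needs its own tally of about twelve clones. If alternatives recur, she should sequence the locus, upstream region included, and assign them to copies before selecting any.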